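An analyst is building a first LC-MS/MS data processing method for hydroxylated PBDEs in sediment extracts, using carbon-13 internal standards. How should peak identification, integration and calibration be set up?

Build the method from a mid-level standard, identifying each congener by retention time and two transitions, and quantifying by its area ratio to a carbon-13 standard. Establish elution order with individual standards, because isomers share transitions. The deprotonated molecule fragmenting to bromide at m/z 79 and 81 is the usual choice. Bromide carries no label, so check that a high native standard doesn't contribute to the labeled channel.

Reasonable starting criteria are retention within 0.05 to 0.1 min of the matching label, an ion ratio within 30% of the standards' average, and signal to noise of at least 3 for the qualifier and 10 for the quantifier. For congeners without their own label, use relative retention and the nearest eluting label, preferably with the same bromine count. Have the software select the closest peak, since the largest may be another isomer.

For integration, aim for 12 to 15 points across each peak, use light smoothing, and treat natives and labels alike. Split partly resolved peaks with a perpendicular drop, and report unresolved isomers as a sum. Test the settings on the lowest standard and a dirty extract before locking them, and document manual changes.

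If you measure 6'-OH-BDE 100, both native and label can convert to a slightly earlier eluting isomer, especially during accelerated solvent extraction. If an extracted spike shows this, locate both peaks from the label in every injection and sum them in each channel before taking the ratio. Equal response is unverified, so check spike recovery, and flag detections based on the earlier peak alone.

Calibrate with six to eight levels, perhaps 0.1 to 100 ng/mL depending on sensitivity, with constant label concentration. Start with a linear fit weighted 1/x, without forcing zero. Standards should calculate back within 20%, or 30% at the lowest level. Try 1/x² if the low end fits poorly, and shorten the range if the top flattens.

Add labels before extraction so that they correct for losses, and use a separate injection standard to track their recovery. Include a procedural blank, matrix spike and duplicate per batch, with a calibration check every ten injections. Report on a dry weight basis, setting reporting limits from low sediment spikes and blanks.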